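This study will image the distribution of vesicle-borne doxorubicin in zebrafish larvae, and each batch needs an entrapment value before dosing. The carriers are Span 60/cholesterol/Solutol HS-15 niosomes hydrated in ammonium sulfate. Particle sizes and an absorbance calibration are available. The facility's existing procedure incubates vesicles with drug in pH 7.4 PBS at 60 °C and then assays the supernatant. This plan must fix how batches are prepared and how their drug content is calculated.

The carrier is a Span 60 surfactant membrane, whereas the facility's conditions suit rigid phospholipids. It is already permeable to doxorubicin at room temperature, and heating appears to collapse its gradient. PBS further reduces entrapment to about half that in pH 9 Tris, probably because little drug is uncharged at pH 7.4. We will therefore load unheated, in Tris.

**Preparation.** Span 60, cholesterol and Solutol at a 55:35:10 molar ratio will be hydrated in 120 mM ammonium sulfate, then sonicated and extruded while empty. Directly after exchange into 0.1 M Tris, pH 9.0, nine volumes will receive one volume of 1 mg/mL doxorubicin in saline. The provisional drug to membrane mass ratio is 1:10. Mixtures will stand in darkness, with samples at 15, 30 and 60 minutes to locate maximum uptake.

**Measurement.** We will retain some of each sample intact and immediately centrifuge the rest at 4 °C. Intact suspension and supernatant will be diluted identically in 1:1 isopropanol and Tris and read at 482 nm against standards in that solvent. The endpoint is entrapment (%) = 100 × (1 − supernatant concentration/total concentration).

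**Controls.** Vesicles both made and loaded in Tris will be reported alongside each batch, because around a third of the drug may be taken up with no gradient. Drug spun without vesicles will reveal alkaline precipitation, which would otherwise count as entrapment. Totals before and after loading will check for degradation.

**Decisions.** We anticipate that a third to a half of the drug will remain free, and will remove it before dosing. These conditions have little replication behind them, so the first batch will be split between both temperatures and both buffers. Any buffer effect will not be assigned to pH alone, since buffer identity also changes.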